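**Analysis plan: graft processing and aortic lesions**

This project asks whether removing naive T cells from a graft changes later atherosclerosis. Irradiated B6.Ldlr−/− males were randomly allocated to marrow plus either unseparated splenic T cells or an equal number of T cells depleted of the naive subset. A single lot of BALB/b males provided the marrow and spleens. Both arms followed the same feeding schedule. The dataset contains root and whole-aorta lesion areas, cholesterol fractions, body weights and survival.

Transplanted mice build plaque largely with macrophages that carry their donor's genes. When arms receive different strains, inherited resistance may conceal or even reverse the apparent harm from alloreactivity. The remedy in that setting is to measure the effect of adding T cells separately for each donor.

In this project, one lot of BALB/b animals supplied both arms. No strain difference enters the contrast, and the standard parallel-group analysis will be used.

1. The primary estimate will be mean root lesion area after naive-cell removal minus the mean after unseparated T cells, with a two-sided test and a 95% confidence interval.
2. Whole-aorta lesion area will be analyzed in the same way as a secondary outcome.
3. Deaths, weights and cholesterol fractions will be tabulated by arm to show whether losses or metabolic changes affect interpretation.

A clearly negative estimate will be read as less early plaque with the processed graft in this strain pairing. The wider literature on transplantation and plaque is divided, so anyone adopting the procedure should first verify the effect in a local pilot.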